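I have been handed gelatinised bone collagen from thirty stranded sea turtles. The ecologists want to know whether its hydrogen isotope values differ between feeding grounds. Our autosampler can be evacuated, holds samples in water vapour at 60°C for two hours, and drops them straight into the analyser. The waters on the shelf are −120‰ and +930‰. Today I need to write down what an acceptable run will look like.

My first thought is the familiar 17–25% exchangeable hydrogen, perhaps halved for gentle heating. But those figures come mostly from offline equilibration, where re-adsorbed moisture may inflate them, and even half overshoots the typical online value. My samples never meet air after treatment, so I should start from about 6%, or roughly 5–10%. With waters 1050‰ apart, that means a typical separation of 60–65‰.

I will put one aliquot of each turtle with each water and calculate f = aliquot difference / (1050α), recording my fractionation factor as α = 1.08. The value the ecologists need is (δtotal − f × δex) / (1 − f), where δex = α(δwater + 1000) − 1000.

Acceptance will rest on the standards, aiming for precision near 2.5‰. A fraction of 5% gives me no reason to hunt for leaks. Near zero I would check vapour delivery, and well above 11% I would look for moisture or contamination.

The 6% comes mainly from one laboratory's archaeological material, and findings elsewhere are mixed. Modern reptiles may differ, so I will check a few pairs first.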